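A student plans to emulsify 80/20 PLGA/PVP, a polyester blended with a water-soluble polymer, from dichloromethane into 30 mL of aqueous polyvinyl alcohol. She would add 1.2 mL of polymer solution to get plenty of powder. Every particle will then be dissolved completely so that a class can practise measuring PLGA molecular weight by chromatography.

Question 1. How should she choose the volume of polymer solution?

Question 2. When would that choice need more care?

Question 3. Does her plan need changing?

Answer 1. She should choose it for yield and convenient particle size, as she intends.

Answer 2. It needs care when pores matter. Single-emulsion particles of this blend in dichloromethane have micron-scale pores at 2–2.5% polymer solution to water by volume, submicron pores at 1%, and small pores or none from 3%.

Answer 3. It does not. Her ratio is 4%, but dissolving the particles erases their structure, so pore size cannot affect the molecular weight reading. She should add the 1.2 mL and prepare the class samples.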